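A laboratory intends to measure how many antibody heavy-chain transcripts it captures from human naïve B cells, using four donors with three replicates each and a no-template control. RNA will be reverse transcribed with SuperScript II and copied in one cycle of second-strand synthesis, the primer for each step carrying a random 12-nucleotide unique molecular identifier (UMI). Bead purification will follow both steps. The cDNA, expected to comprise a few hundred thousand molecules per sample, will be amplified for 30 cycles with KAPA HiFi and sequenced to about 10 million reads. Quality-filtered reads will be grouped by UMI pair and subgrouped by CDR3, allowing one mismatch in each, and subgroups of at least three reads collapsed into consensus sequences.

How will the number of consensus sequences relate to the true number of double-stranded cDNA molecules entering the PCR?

What you are counting is distinct combinations of UMI pair and CDR3 seen at least three times. Ten million reads over roughly 300,000 molecules gives about 30 reads each before filtering, so most real molecules should clear that threshold, although uneven amplification will lose some.

Two molecules could hide as one by sharing tags, but 24 random bases provide about 3 × 10^14 pairs. Your sample contains only about 5 × 10^10 pairwise comparisons, so even with mismatch tolerance and biased primer synthesis, collisions should number a handful at most. The diverse CDR3s of naïve cells would separate those anyway.

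Conversely, PCR can create tag pairs with no original molecule behind them. Thirty cycles will probably reach a plateau, where incomplete products prime on related heavy chains and form chimeras, which your no-template control cannot reveal. Timing limits the damage, however. A chimera formed after cycle 15 starts among roughly ten billion molecules, so it will seldom be read once, let alone three times. Chimeras may produce many singletons and consume reads, but a new combination generally has to arise in the first few cycles to pass your filter, when templates are too dilute to recombine much. The same filter and the mismatch allowance remove most sequence errors.

Leftover UMI primers could retag molecules during those early cycles. To inflate the count substantially, they would have to compete appreciably with the amplification primers, which is unlikely after bead purification at both steps. If artefacts dominated, you would see family sizes falling away from one read without a separate population of well-supported families.

I would expect the consensus count to track the number of double-stranded cDNA molecules closely and probably fall modestly below it, mainly because some families receive fewer than three reads. It measures captured transcripts, so it will not include RNA lost during reverse transcription, second-strand synthesis or purification.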